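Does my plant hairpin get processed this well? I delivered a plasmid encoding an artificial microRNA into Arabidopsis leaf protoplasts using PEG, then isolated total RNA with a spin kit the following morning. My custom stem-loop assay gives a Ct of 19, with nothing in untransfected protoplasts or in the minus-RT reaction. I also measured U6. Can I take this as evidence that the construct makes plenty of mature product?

Split your RNA, treat one portion with DNase, and reverse transcribe it beside a mock-treated portion. Spin kits let plasmid through, and the hairpin's DNA can give a signal without any processing having occurred. Your minus-RT reaction misses most of this because the false signal largely requires reverse transcriptase. Your untransfected protoplasts never contained the plasmid, so they cannot settle it either.

Use 5 µg RNA in 20 µL containing 2 µL of 10× buffer, 40 units of RNase inhibitor and 4 units of RNase-free DNase I, leaving the DNase out of the mock. Give both an hour at 37°C, add EDTA to 5 mM, heat for 10 minutes at 75°C, and put them on ice. Requantify and use 10 ng per 15 µL reverse transcription.

Subtract the U6 Ct from the target Ct for each portion. Your overestimate is about 2^(ΔCt treated − ΔCt mock). Judge the construct by the signal that survives.

Evidence comes from few assays and may not carry over to yours, so also run RNA-free plasmid with and without digestion to see whether it is detected and removed.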